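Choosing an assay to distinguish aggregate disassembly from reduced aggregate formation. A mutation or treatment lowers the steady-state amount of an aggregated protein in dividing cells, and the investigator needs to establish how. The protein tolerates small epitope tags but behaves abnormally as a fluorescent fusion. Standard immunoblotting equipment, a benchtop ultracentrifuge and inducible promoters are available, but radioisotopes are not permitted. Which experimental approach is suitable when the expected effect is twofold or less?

Use a promoter shutoff chase with an epitope-tagged protein, followed by sedimentation and quantitative immunoblotting. This tracks existing aggregates without radioactivity. Express the protein, repress it, allow the mRNA to decay, and only then apply the treatment or induce the mutant, so both arms start with the same aggregates.

Take about five samples over two or three generations. Spin gently cleared lysates at 100,000 g for 30 to 60 minutes, and blot total, supernatant and pellet. Load by equal culture volume, because division alone halves the signal per cell each generation. For a twofold effect or less, use at least four biological replicates, a dilution series on each blot and preferably fluorescent secondary antibodies.

Faster loss from the pellet with a matching soluble gain supports disassembly. However, aggregates can keep capturing monomer after synthesis stops, as in weak yeast [PSI+], so extra release may only flatten a soluble decline. Check whether your control declines, and compare after/before soluble ratios between arms. If inhibiting the disaggregase (3 mM guanidine for yeast Hsp104) restores the decline, that favors release over blocked capture. If the total also falls, inhibit degradation to see whether released protein accumulates. Time courses matching the control in both fractions point to reduced formation, which you can confirm by inducing a short pulse and measuring its entry into the pellet at matched expression.

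If aggregates need continued synthesis to persist, use two differently tagged copies and switch expression, following old and new protein together. Cycloheximide is a quicker option for short chases, but it also blocks chaperone synthesis. For amyloids, add SDD-AGE to distinguish monomer release from fragmentation.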